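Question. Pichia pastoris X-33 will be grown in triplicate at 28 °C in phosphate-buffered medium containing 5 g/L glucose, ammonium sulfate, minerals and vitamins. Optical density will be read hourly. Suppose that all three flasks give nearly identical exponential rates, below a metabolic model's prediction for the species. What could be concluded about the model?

Model answer. One long-kept stock is standing in for a species. Whatever that stock has picked up is shared by every replicate, so agreement cannot expose it. Mammalian cultures with unnoticed Mycoplasma infection, for example, can give reproducible RNA fragments after drug treatment, by an unknown route, that are mistaken for the cells' normal response.

Here the shared burden is genetic. Although sold as wild type, X-33 has a defective histidine enzyme, His4 C557G, and this medium supplies no histidine. The measured rate will be low, and a sound model might be wrongly adjusted to fit it.

Nothing can yet be concluded about the model. Repeat with 0, 40 and 80 mg/L histidine in both precultures and main cultures, accepting a dose once doubling it no longer raises the rate. Allow histidine uptake when modelling those cultures. Since X-33 retains over 70 other mutations from its parent GS115, test the prediction for the species with the unmutagenized ancestor, Y-11430 (CBS7435).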